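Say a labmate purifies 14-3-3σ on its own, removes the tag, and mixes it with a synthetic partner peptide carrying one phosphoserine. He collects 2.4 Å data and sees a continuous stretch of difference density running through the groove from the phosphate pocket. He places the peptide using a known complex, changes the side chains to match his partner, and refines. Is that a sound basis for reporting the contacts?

Yes, his procedure suits this sample. A known complex supplies a sensible starting position, and fitting the partner's side chains to the density and refining is the normal way to finish.

Copying a complex can mislead when the peptide is fused to the C-terminus of 14-3-3σ through a glycine-serine linker and co-expressed with PKA. In that arrangement, the linker can run backwards through a neighboring dimer's groove, with one of its own serines apparently phosphorylated and sitting in the pocket. The bound residue then needs to be assigned by following the tail from the folded domain.

His protein and peptide are separate molecules, so there is no linker to enter the groove and no tether to count along. The peptide also has just one phosphoserine, placed by synthesis, which fixes the residue that belongs in the pocket.

He should model that phosphoserine there, build outwards in the usual direction as far as the density extends, complete ordinary refinement and validation, and report the contacts.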